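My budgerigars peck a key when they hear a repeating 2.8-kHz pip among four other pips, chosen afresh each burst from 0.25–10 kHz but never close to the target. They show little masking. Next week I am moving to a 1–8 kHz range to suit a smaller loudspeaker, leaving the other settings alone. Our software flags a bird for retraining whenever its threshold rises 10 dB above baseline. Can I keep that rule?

Establish new baselines first, because well-trained birds could trip that rule. Crowding the pips adds only a few decibels of nearby energy, but confining them to three octaves around the target can stop it from standing out. Allow for thresholds about 20 dB higher, especially in your best performers. Estimate each new baseline using four pips within a third of an octave of the target, at unchanged level and timing. That allowance is tentative and borrowed from humans, so alternate old and new ranges on the original loudspeaker. Normal old-range performance shows that training is intact.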